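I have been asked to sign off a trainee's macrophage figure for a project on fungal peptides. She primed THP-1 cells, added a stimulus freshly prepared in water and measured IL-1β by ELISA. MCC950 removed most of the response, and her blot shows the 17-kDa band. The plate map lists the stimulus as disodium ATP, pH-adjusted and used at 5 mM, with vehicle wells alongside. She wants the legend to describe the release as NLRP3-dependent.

A water stock would worry me with hydrophobic candidalysin, where undissolved microparticles can understate activity and may trigger NLRP3 themselves. I would then start from neat DMSO, try 1 µM and below, and inspect for particles, checking the effect myself because reports conflict.

But her stimulus is ATP, which dissolves readily in water at this concentration. There is no suspended peptide for the cells to engulf. Water was the right solvent, and the inhibitor result means what it usually does. I will approve the legend as written.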